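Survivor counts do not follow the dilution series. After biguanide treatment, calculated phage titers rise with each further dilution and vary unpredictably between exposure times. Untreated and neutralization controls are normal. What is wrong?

Most likely the biguanide is clumping the phage, and the clumps come apart as you dilute. Polymeric biguanide (PHMB) can bridge intact virions so that many give a single plaque. Dilution releases them, raising the calculated titer, and uneven dispersal scatters the time points. A standard neutralization control misses this because its phage never meets active compound.

These are the causes to consider, likeliest first:

1. The phage is aggregated or reversibly coated. Hold neutralized samples in a dispersing medium before diluting. A reasonable but unproven start is your neutralizer plus 3% beef extract, 0.5 M NaCl and 0.1% Tween 80, after checking that untreated phage tolerates it.

2. Carryover is suppressing plaques at low dilutions. This is unlikely if your neutralization control was plated at the same dilution as your most concentrated test plate, but easily missed if it was diluted further. Look for thin lawns, and fix it with a 1:100 quench or more lecithin and Tween.

3. Phage is sticking to plastic and shedding into later dilutions. Change tips at every step, use low-binding tubes, and put 0.05% Tween 80 in the diluent.

To tell them apart, split one treated, neutralized sample. Titer one portion immediately, and another after one hour and after a night at 4 °C in dispersing medium. Spin a third at about 10,000 g for 10 minutes and titer the supernatant, with untreated phage alongside. Higher, proportional counts after dispersal, together with a loss on spinning, point to aggregation. Also spike about 100 PFU into each dilution of a phage-free neutralized blank, where poor recovery at the low dilutions means carryover. If changing plastics and tips alone cures it, it was sticking.

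If counts still will not scale, try a polyanion such as dextran sulfate to compete off the biguanide. Don't calculate log reductions until adjacent dilutions agree within counting error and titers stop rebounding over time beyond control scatter, because the present figures probably overstate the kill. Meanwhile, report inactivation as not quantifiable, with aggregation suspected. Rather than averaging, give the highest well-supported titer at or after your contact time as minimum survival.

Stable clumps could pass both checks, so call even a consistent drop a reduction in PFU. Before claiming kill, seek electron microscopy of treated and untreated phage. Intact, clustered particles suggest aggregation, while empty heads or broken tails show destruction.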